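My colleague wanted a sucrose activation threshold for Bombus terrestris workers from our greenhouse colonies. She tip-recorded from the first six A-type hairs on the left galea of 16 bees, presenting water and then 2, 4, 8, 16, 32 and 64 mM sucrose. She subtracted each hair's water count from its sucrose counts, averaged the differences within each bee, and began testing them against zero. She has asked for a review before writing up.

Half of these recordings come from hairs 4–6, counting from the tip, which fire more to plain water than hairs 1–3 do. Their water spikes cannot be sorted from those of the main sugar neuron, and might even arise in that cell.

Her subtraction assumes that water firing continues unchanged in sucrose. Yet nonstimulating sugars such as lactose silence it above about 10 mM, in the middle of her series. If sucrose acts similarly, she has calculated sugar-driven spikes minus suppressed water spikes. The undercount could approach the whole water response and raise her threshold by an unknown amount. An additive position term would share this fault, while omitting the blank could make the threshold too low.

I recommend these steps:

1. Base the threshold on hairs 1–3 from all 16 bees, setting the rest aside. Support for the positional pattern is limited, so confirm it in her water traces and settle the selection without consulting the sucrose counts.
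2. Verify that the blank was demineralized water and that contacts were at least three minutes apart.
3. Use the window from 0.1 to 1.1 seconds after the contact artifact.
4. Assign spikes by interval, because shape is a poor guide. Single spikes and bursts spaced at 5–10 ms belong to the main neuron. Discard the extra spike in any doublet under 2.5 ms.
5. Model the unsubtracted, unaveraged counts as `spikes ~ concentration + (1|bee) + (1|bee:hair)`. Make concentration categorical, and let residual checks decide the error distribution.
6. State the lowest concentration significantly above water after correcting for multiple comparisons, together with the preceding step.
7. Run a lactose series on a few fresh workers to see how any background in the retained hairs varies with concentration.

Her write-up should attribute the threshold to these sensilla, since behavioral detection may differ.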